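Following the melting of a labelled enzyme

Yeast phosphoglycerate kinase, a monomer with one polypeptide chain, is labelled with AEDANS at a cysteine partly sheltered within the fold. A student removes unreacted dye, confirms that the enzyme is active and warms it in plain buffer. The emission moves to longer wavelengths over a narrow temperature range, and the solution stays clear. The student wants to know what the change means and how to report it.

A hasty report would call the midpoint a fixed property of the enzyme, although it depends on heating rate if unfolding is irreversible. The usual reading of the shift, however, is sound. Direction can mislead when a labelled subunit leaves a complex, because the free subunit gives the dye its own environment. This enzyme is a single chain with no partner to leave. Read the red shift as increased exposure to water during unfolding, fit a sigmoid to I450/I535 against temperature, and report the midpoint with the heating rate.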